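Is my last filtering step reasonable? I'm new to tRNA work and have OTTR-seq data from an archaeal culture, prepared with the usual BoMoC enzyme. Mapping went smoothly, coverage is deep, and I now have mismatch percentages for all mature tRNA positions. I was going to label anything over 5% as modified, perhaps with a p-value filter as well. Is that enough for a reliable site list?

Best answer: You need two rate thresholds. Unmodified Gs and Cs commonly drift past 5% in this assay, and at your depth the noisy ones can beat even a base-specific null.

Compare each position with the 75th-percentile rate for its reference base, then correct by Benjamini–Hochberg. Among sites with adjusted p < 0.05, treat **G/C above 10% and A/U above 5%** as high-confidence. Report the rest of those sites as moderate-confidence. These are empirical starting points, so plot rates by base to see whether your background sits below them.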